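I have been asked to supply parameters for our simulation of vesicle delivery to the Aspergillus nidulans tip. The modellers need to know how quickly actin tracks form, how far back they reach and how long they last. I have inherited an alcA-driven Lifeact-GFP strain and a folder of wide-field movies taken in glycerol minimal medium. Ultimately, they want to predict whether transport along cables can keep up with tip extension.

First I need new movies, from hyphae grown overnight at 28°C and filmed in minimal medium with 2% threonine plus 0.01% glucose. Threonine switches alcA on, but that little glucose holds its output below the glycerol level, leaving cables visible and much closer to normal.

The inherited folder cannot provide the parameters. On glycerol there is already so much Lifeact that it stabilizes the filaments it labels. I would be handing over tracks about three times too long that assemble at a sixth of their proper speed, and every delivery prediction would rest on them.

I will bracket the glucose concentration in our chambers, settle on the faintest cables I can follow, and then fix inoculum, volume and incubation time. From minute-long recordings at five to ten frames per second, I will calculate length change over elapsed time, separately for growth and shrinkage, and note lifetimes and lengths before disassembly.

This medium is only lightly validated, so I also want values from a separate alcA-driven GFP-tropomyosin strain, for which 2% glycerol is appropriate. Running the model with both sets will show whether any remaining bias matters.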